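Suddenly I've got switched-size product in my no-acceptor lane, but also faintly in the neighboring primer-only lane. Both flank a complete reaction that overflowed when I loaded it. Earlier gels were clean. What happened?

Almost certainly some of the complete reaction spilled into the wells on either side. The primer-only lane is the giveaway: it can't make switched product, yet it has the same band and sits right beside the overflow.

Rerun what's left of the same samples, with an empty lane or two between the controls and the complete reaction. Flush the urea from the wells just before loading, fill them no more than about halfway, and load the controls first with fresh tips. If the samples are too bulky or tend to float, load less and make sure they contain at least an equal volume of formamide loading buffer.

- If both controls are clean, it was spillover and your reactions are fine.
- If both still have the band, product probably got into the tubes or a shared solution, so repeat with fresh primer and loading buffer.
- If only the no-acceptor lane keeps it, repeat that reaction with fresh reagents to check for acceptor carryover.

If you have no sample left, just set up those three reactions again. Use the new gel for quantification, since the overflowed lane lost material and its neighbors no longer give a trustworthy background.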